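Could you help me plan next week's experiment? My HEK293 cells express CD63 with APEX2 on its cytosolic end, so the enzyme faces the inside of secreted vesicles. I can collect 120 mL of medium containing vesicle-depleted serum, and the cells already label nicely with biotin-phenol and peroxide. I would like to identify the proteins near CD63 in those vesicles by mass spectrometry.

Make the vesicle pellet before you add either reagent. Although both cross membranes, dosing the dish can leave fusion-containing vesicles without detectable biotin, however well the cells label. Dilution is the proposed explanation, and pelleting afterwards recovers no signal.

Harvest your 120 mL after about 48 hours. Centrifuge for 10 minutes at 300 × g and 20 minutes at 2,000 × g, ultrafilter to about 12 mL, and polymer-precipitate two equal portions.

Handle each unlysed pellet like a fragile monolayer. Give both 500 µM biotin-phenol for 30 minutes, then give just one 1 mM H2O2 for one minute. Quench and wash in 10 mM ascorbate, 5 mM Trolox and 10 mM azide, and lyse in RIPA containing those quenchers.

This advice rests on limited blot evidence, so compare about 25 µg of each by streptavidin-HRP and look for a clear peroxide-dependent smear. The fusion, Alix and CD81 should be present, and calnexin absent. Then take both through streptavidin capture and mass spectrometry, reading enriched proteins as candidates for co-packaging with CD63.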